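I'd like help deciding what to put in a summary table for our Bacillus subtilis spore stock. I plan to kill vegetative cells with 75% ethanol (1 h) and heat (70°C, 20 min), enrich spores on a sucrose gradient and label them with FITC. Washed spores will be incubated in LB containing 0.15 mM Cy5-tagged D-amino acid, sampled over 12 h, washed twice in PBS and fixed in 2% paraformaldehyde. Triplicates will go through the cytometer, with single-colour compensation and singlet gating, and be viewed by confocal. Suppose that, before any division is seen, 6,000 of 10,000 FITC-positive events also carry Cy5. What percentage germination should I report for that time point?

FITC marks the spores you started with, and the Cy5-tagged D-amino acid is incorporated into peptidoglycan once a germinated spore resumes wall synthesis. The double-positive share of FITC-positive singlets is therefore the ratio you need. Because division has not begun, daughter cells are not inflating the count.

Could dormant spores pick up Cy5 without germinating? To change the figure appreciably, they would need to retain enough dye after washing to resemble cells that incorporate it covalently. Their core is highly impermeable and their wall-building enzymes are inactive, so uptake would be limited to passive association with the outer layers. Two washes before fixation should remove most of that, and spore autofluorescence is low in the far red. Your earliest samples and confocal images will also show the difference between faint background on dormant spores and wall labelling on swollen, outgrowing ones. Nothing here suggests that background accounts for a meaningful part of 6,000 events.

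The calculation is 6,000 divided by 10,000, multiplied by 100. In the table, give the sampling time, define germination as Cy5-positive events among FITC-positive singlets, and note that this scores spores that have reached new wall synthesis. Calculate each replicate separately for the final mean and standard deviation.

For these counts, report 60% germination.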